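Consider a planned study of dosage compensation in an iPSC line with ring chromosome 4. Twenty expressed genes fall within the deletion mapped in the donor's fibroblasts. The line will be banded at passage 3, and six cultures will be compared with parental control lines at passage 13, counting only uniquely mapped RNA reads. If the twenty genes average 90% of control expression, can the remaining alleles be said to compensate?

Reads borrowed from related genes are an unlikely explanation, because ambiguous alignments are excluded.

The weak point is that output per copy is being calculated with a copy number inherited from earlier cells. Rings make such bookkeeping unreliable. Probably owing to exchanges between sister chromatids, they can break or be eliminated, and the surviving homologue is sometimes duplicated.

Were that duplication present in 80% of these cells, the deleted genes would average 1.8 copies. Expression at 90% would follow with no compensation whatever, and the investigator would have mistaken a changed population for gene regulation.

No conclusion is possible until dosage is measured in the cultures sequenced. The donor's map and a ring karyotype, however uniform, do not establish it. Take DNA and RNA from each passage 13 harvest and run a copy-number array with SNP probes. After calibration against known regions, a log2 ratio L gives 2 × 2^L copies, so −1 means one copy and −0.15 about 1.8. Inspect the SNPs along chromosome 4 for a shift towards homozygosity. Compensation is a supportable reading only if expression exceeds what the measured copy number predicts.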